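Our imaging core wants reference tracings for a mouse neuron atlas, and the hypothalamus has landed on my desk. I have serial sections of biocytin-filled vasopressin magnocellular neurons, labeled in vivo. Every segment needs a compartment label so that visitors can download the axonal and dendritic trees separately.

I'll trace each process completely first and let its route, caliber and branching decide its label. The rat counterparts can have multiple axon-like outgrowths near the soma, so picking one axon could put false dendrites in the atlas. Support is thin even in rats, which means inspecting each mouse cell's origins myself. My files will count independent axon-like fibers, side branches of main axons and unresolved beaded processes apart. Since staining can drop out at myelinated tracts, I'll also scan their onward paths and targets, annotating any joins as inferred.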